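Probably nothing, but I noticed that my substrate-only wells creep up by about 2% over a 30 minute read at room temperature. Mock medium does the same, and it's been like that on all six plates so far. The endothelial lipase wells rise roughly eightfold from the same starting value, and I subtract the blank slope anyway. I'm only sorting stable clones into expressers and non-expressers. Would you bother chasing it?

No, I wouldn't. A 2% creep is negligible beside an eightfold rise, it's consistent across six plates, and you already subtract it. Since mock medium matches substrate alone, the medium isn't contributing detectable lipase activity either. It's probably just a little spontaneous hydrolysis or the substrate equilibrating in the well, and neither would change which clones you pick.

Carry on with mock wells and a known positive on each plate, and keep the clones that rise clearly above mock. Before discarding a borderline one, glance at how confluent it was, since a sparse well can make a good expresser look weak.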